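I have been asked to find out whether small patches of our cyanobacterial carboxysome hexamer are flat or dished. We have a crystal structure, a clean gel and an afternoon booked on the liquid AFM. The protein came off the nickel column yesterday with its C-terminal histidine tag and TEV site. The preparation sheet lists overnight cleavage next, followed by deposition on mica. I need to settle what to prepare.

I will skip the cleavage. Mica is negatively charged, and a flexible cationic tag can anchor a patch while leaving it room to bend. Cleaved protein might not stick, and forcing it down with magnesium and extra protein could flatten the dishes I am looking for. I will deposit 50–100 ng in MES at pH 6.5, where histidines gain charge, with no divalent cations, and profile isolated islands. If nothing binds, I will try pH 6.0 first. The evidence covers only one protein family, so I should check any curvature with a second linker.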